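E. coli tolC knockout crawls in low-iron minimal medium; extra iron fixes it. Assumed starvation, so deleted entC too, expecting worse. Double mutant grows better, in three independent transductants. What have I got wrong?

You've probably mistaken enterobactin toxicity for simple starvation. TolC exports enterobactin, so in low iron the mutant keeps making it and accumulates it in the periplasm, which impairs growth. Deleting entC removes the source, and extra iron rescues because Fur shuts synthesis down, so iron rescue can't separate toxicity from starvation. Three independent transductants make a chance suppressor unlikely. Trapped enterobactin may itself withhold iron, so the cells could still show a starvation response. To check that, compare several Fur targets from different operons with wild type in the same medium. Shortage should raise them together, while a lone rise suggests another regulator.

To confirm the toxicity, I'd do the following:

1. Compare wild type, both singles and the double, with and without 20 to 50 µM iron. Pregrow with iron and wash well, to avoid selecting suppressors in the tolC strain.
2. Feed the double about 10 to 50 µM 2,3-dihydroxybenzoate, which bypasses EntC. Sickness should return in low iron, while the entC single should tolerate it. This is the quickest test.
3. Complement entC, which should also restore the defect. If neither this nor feeding does, check for polarity on entEBA and for a linked difference brought in from the donor.
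4. Delete entF in the tolC strain. Rescue implicates enterobactin itself, whereas continued sickness points to a precursor.

Leave out citrate and strong chelators, since citrate supplies iron by another route and chelators will starve the entC strains and mask the rescue.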